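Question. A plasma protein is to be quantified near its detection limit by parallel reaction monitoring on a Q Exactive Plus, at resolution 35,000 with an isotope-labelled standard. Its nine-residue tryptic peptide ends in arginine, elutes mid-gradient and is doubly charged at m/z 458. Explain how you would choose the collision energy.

Model answer. We are choosing how hard to push a conversion. Yield need not level off as the push grows, and often falls because competing processes take over. For example, when ketones in natural organic matter are chemically labelled, a large reagent excess gives nearly as little product as too small a dose, although the reason there is unknown.

Energy is the dose in this assay. A search around the customary normalized value of 27, about 22 in direct units, could compare only overdoses and leave low concentrations unmeasurable.

Empirically, short, doubly charged, arginine-terminated peptides on this instrument usually respond best at direct energies of 10–12, probably because they cleave easily and anything more destroys fragments. I would begin at the minimum, 10, and add 2 per injection until fragment areas clearly decreased. There may be no interior peak, in which case I would report a maximum at the instrument limit. I would take the final value from the curve of a fragment free of plasma interference.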